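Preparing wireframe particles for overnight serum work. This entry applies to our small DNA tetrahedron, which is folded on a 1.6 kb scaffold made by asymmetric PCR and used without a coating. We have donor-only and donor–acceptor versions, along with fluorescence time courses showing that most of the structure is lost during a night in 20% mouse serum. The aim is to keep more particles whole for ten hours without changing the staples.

Most people would first load the PCR with as many nuclease-resistant α-thio nucleotides as the polymerase accepts. That yields scaffold that folds badly and degrades readily.

1. Use 40 µM α-thio-dNTP and 160 µM normal dNTP for each base. Survival peaks near 15–20% substitution, whereas folding suffers at 35% and is poor at 50%.
2. Amplify with a high-fidelity Taq blend, 1 µM excess primer, 20 nM limiting primer and 2 mM MgSO₄. Pool reactions, because each 50 µL gives under a picomole after gel purification.
3. Anneal 20 nM scaffold with 200 nM of each staple in TAE with 12 mM MgCl₂.
4. Image beside unmodified particles, since a gel alone can miss defects. If more scaffold lies unfolded, reduce the substitution, because additional staples bring no visible benefit.
5. Calculate E = 1 − I_DA/I_D from donor intensities with and without acceptor. End with DNase to set the baseline, and report (E − E_digested)/(E_initial − E_digested) as the intact fraction.

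Expect about half to last ten hours, instead of a quarter. The optimum is approximate, so compare 0, 10, 15, 20 and 35% in one serum lot for any new design.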